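To learn how a tagged protein reaches the nucleus, cell biologists block import with importazole and measure what remains there. But the drug can also lower the protein's overall abundance, possibly because expression from the introduced plasmid needs import too. Nuclear loss then exaggerates the transport defect.

To measure vesicle refilling, neuroscientists empty a neuron's supply with sucrose twice and compare the currents. Sucrose can also raise the resistance between pipette and cell, which shrinks the second current and understates recovery.

The mechanisms differ, but each treatment disturbs something on which the measurement relies.

**Exercise**

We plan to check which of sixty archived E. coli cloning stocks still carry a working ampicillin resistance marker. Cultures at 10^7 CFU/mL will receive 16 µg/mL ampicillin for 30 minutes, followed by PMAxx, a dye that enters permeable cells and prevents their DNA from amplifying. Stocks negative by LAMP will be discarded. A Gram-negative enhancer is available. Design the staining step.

**Solution**

Like plasmid expression and the pipette connection, the envelope's response to staining is assumed to be constant. If ampicillin changes it in cells that survive, amplification will understate survival, and good stocks will be thrown away.

With the enhancer present, this can happen: resistant cells fall to the heat-killed signal. Sublethal wall stress is a plausible, untested explanation. Drug-free cells tolerate the enhancer, so live and heat-killed controls give no warning.

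Take one known resistant and one known susceptible strain, each with and without ampicillin. Divide them among no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Incubate for 10 minutes in darkness and illuminate for 10 on ice. Choose the condition that silences exposed susceptible cells while leaving exposed resistant cells near the live signal, and run that pair with every batch. Expect dye alone to win. Repeat the selection for any tetracycline marker, where you should expect to need the enhancer.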